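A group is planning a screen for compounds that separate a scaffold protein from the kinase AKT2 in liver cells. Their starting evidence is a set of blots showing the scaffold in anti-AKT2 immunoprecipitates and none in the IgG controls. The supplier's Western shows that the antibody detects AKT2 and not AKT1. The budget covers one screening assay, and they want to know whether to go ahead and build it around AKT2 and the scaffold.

The usual reasoning subtracts the IgG signal and credits the remainder to AKT2, which assumes that the antibody captures nothing else. A Western on denatured protein cannot establish that for native lysate, so the screen could be built around the wrong kinase.

Consider how the scaffold band arises. Let A1 and A2 be the amounts of AKT1 and AKT2, c1 and c2 the fractions captured, and p1 and p2 the scaffold carried per molecule. With background B, the recovered scaffold is roughly:

S = B + (c2 × A2 × p2) + (c1 × A1 × p1)

The screen requires p2 to exceed zero. IgG estimates only B, so either remaining term could explain the band. The necessary steps follow from this.

1. Identify the possible terms. Compare the antibody's target region across the family and obtain selective detection antibodies, including one for AKT3 if it is a plausible match.
2. Look for c1 × A1 by blotting input, IgG and IP lanes for AKT1 as well as AKT2 and the scaffold. Use duplicate membranes, since the kinases migrate together. Do this even if the input shows no AKT1, because precipitation concentrates it.
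3. Set A2 to zero by repeating the identical pulldown in AKT2-knockout lysate. This is the decisive step, as it also eliminates any AKT1 carried in complexes with AKT2. Knockdown only shrinks the term.
4. Compare AKT1 in both inputs. If the knockout raises A1, it overstates normal cross-capture.

If AKT1 and the scaffold are absent from the knockout pulldown but remain in its input, recovery depends on AKT2, which supports the chosen target. If both persist above IgG, c1 is not zero and p2 remains unknown. Postpone the screen until separately tagged isoforms at comparable expression, or an antibody validated by knockout IP, settle the matter.

These blots are qualitative and cannot apportion the wild-type signal between the terms. An assay using two purified proteins would also need separate evidence of direct binding.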